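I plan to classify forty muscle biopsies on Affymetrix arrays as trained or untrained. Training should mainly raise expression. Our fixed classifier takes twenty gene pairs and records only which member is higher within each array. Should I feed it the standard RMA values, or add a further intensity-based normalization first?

Mostly one-way regulation does raise a question, because making samples' distributions agree probably distorts their scales when change is unbalanced. RMA can leave such intensity-dependent skew, and in gene-by-gene testing it can generate most of a long list of modest hits. That is why one normally inspects M-versus-A plots (log difference against average) and removes bends with lowess curves fitted to one iteratively chosen, rank-invariant gene set.

To mislead you, though, the skew needs an analysis that uses the sizes of the values, such as comparing a gene's level between arrays. Yours uses only their order within an array. Smoothly stretching or compressing an intensity scale leaves the higher gene higher, and so does undoing that stretch. The correction comes close to such a pure rescaling, so apart from nearly tied pairs your twenty answers should be the same either way, and you can run the classifier on the standard RMA values.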